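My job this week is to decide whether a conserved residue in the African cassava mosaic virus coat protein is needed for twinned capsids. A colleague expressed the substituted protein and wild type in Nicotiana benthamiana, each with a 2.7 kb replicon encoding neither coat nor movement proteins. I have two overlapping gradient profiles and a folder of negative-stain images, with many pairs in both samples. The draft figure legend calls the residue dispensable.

What would I see if this residue were essential at the interface? Possibly just what I have. Full-length DNA lets a defective protein make doubles, two separate round shells probably linked by DNA. They would band normally too, since density mostly tracks the protein-to-DNA ratio.

So I need the junctions. I'll fix my criteria on the wild-type images, then have someone hide the filenames. A pair earns a G only if a straight dividing line crosses its whole width. Two rounded outlines without that line earn a D, singles get an I, and doubtful objects go in their own column.

I'll calculate G/(G + D + I) and G/(G + D), after checking that both samples were handled alike, as doubles seem fragile. If I find no geminates among n particles, my approximate 95% upper limit is 3/n.

The legend survives only if true geminates occur at about the wild-type frequency. This scoring hasn't been validated, so for unclear junctions I'll compare class averages with a known geminate structure.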